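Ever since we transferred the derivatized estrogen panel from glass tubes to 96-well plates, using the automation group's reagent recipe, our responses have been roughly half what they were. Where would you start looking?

I would start with the recipe, comparing it line by line with your tube method, especially the base, pH, water content and final reagent concentration. Automation recipes often swap buffer for an organic base, or acetone for an easier solvent to pipette, and either can reduce conversion.

The quickest test is to run both recipes in both glass and plates, in triplicate, using one dried standard and pipetting by hand. Inject everything from the same vial type and compare absolute areas, since internal standard ratios hide shared losses. The pattern points to one of these causes, likeliest first:

- If the loss follows the recipe, the reaction is probably incomplete. Restore the original base and solvent, and prepare the reagent fresh. For dansyl chloride, typical conditions are equal volumes of 1 mg/mL reagent in acetone and 0.1 M bicarbonate at pH 10.5, for 5 to 10 minutes at 60 °C. If the recipe pairs a sulfonyl chloride with DMAP and must stay salt free, try quinuclidine in acetonitrile, which tends to give more estradiol derivative, and check each estrogen against the buffer.
- If it follows the plate and longer heating helps, the wells are too cold, because polypropylene warms slowly. Measure the liquid temperature in a dummy well, use a fitted heating block and shake. Differences between edge and centre wells suggest uneven heating or leaking seals.
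- If it follows the plate regardless of heating time, suspect adsorption of the hydrophobic derivatives. Rinsing an emptied well with acetonitrile will recover product. Keep at least 50% organic in the final solvent, or use glass inserts.
- If all four combinations look fine, check the robot and the upstream extraction. Volatile solvents drip from tips, so prewet them and verify delivery by weight. Also check that extracts dry fully.

Include a blank from each combination, spiked afterwards with finished derivative. A low response there means suppression from the new base or plastic extractables, which calls for cleanup or better separation.

If you need to run samples meanwhile, your original recipe in a plate with glass inserts is the safest fallback, with calibrators prepared the same way.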